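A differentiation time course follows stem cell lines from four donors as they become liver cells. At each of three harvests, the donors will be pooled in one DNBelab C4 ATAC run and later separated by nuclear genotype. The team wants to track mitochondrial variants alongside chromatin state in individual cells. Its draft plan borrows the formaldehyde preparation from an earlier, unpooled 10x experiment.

Replace formaldehyde with cold absolute methanol at every harvest.

**1. Why does the draft need changing?**

Pooled or not, formaldehyde-fixed cells give little mtDNA on C4. Methanol can raise the mitochondrial share severalfold while strengthening the signal at transcription start sites. It forms no protein–DNA crosslinks, which may otherwise impede PCR after encapsulation. That explanation remains a hypothesis.

**2. How should each pool be handled?**

Hold washed cells in 1 mL of prechilled methanol on ice for 10 minutes. Pellet them (300 × g, 5 minutes, 4°C) and rinse in cold PBS. Give them another 10 minutes on ice in 0.1% NP-40 buffer lacking Tween-20 and digitonin. Wash three times without detergent, count and tagment.

**3. What should be verified first?**

Support comes from few cell types, so measure recovery in both undifferentiated and differentiated cells. Also run mixed human and mouse cells, aiming for under 1% mitochondrial contamination, because one donor's leaked DNA could resemble a new variant in another.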